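PET cell tracking is meant to show where injected cells go, using a radioactive metal loaded into them. Dying cells release the metal, however, and it settles in bone, exaggerating the number of cells there. A metal-binding drug helps the animal excrete the loose label.

Nanovials are tiny open particles that each hold one cell and catch the antibody it secretes. During loading, antibody drifts through the shared liquid into other vials, making silent cells look productive. A soluble blocker intercepts it.

In both methods, a signal leaves its source and is counted wherever it lands.

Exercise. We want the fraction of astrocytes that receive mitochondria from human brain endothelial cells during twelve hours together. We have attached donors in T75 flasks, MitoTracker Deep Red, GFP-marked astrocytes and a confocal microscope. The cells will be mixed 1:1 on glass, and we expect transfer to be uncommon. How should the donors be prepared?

Solution. This measurement also relies on a separable label, which can register without its carrier. The dye corresponds to the metal, the medium to the loading liquid, and the astrocytes' own mitochondria to bone or a neighbouring vial. Donors release dye even after rinsing, so false positives could swamp the few real events.

The remedy differs, because here we let loose label escape before the cells meet. That takes about a day, a figure known from practice.

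Stain the day before, with 100 nM dye for 20 minutes at 37°C. Rinse with PBS and wash five times with 10 mL medium. Rest the attached donors in 12 mL dye-free medium at least overnight, preferably for 24 hours. Discard it, rinse, harvest, and wash the pellet twice before mixing. Alongside, culture donors above astrocytes in a 0.4 µm insert for twelve hours, which should give almost no staining.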